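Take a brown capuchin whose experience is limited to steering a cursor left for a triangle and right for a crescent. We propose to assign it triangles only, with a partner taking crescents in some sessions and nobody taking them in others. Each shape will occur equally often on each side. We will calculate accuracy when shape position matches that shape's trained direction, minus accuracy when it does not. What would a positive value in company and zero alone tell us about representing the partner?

A solo trial is correct when the monkey moves for a triangle or withholds for a crescent. Let g and n be its probabilities of making its assigned movement to those shapes. Equal frequencies give:

Accuracy = g/2 + (1 − n)/2 = 1/2 + (g − n)/2.

Writing C for compatible and I for incompatible trials:

Effect = [(gC − nC) − (gI − nI)]/2.

Zero therefore results either when discrimination is equally good on both trial types or when there is no discrimination at all. Capuchins with only two-choice training respond on nearly every solo trial, so g ≈ n ≈ 1, accuracy is 50%, and the zero says nothing about partners. After go/no-go training, g exceeds n and a compatibility effect appears alone.

The method follows. Because results differ between labs, measure g, n and absolute accuracy in your own monkey. On finding the expected rates near 1, reward correct moves and correct withholding with central shapes, extending the response window from 1 s to 5 s. Retest with lateral shapes, and compare the solo and joint effects once g clearly exceeds n.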